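Dear colleague,

A dead yeast cell can glow red. When mating pheromone is combined with sorbitol, many cells die, for reasons nobody knows, and they can be scored as living cells that switched on just one of two reporters. The treatment has manufactured a population.

Something comparable happens when an inhibitory receptor subunit is deleted from adult hypothalamic neurons. They first become more excitable, then can die over weeks, probably from overexcitation. The resulting lesion may be mistaken for changed signalling. In both cases, casualties get interpreted as working cells.

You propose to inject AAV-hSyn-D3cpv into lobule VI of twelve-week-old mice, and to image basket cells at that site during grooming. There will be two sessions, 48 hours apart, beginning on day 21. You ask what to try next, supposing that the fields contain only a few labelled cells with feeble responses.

Notice that your first look follows weeks of uninterrupted exposure. By then, cells that never worked and cells that have stopped working are hard to tell apart. Your vector acts over time, as the deletion does, and a lingering fluorescent cell may be no healthier than the red yeast. You could diagnose weak expression, then waste a cohort on more virus or a longer wait.

Try earlier. These interneurons are bright by days 3–4, but on limited evidence remain usable only until about day 6. The cause of death is unresolved. Mannitol extends this to about day 12, so give 30 mL/kg of a 15% solution intraperitoneally, 15 minutes before injecting. Familiarise the mice with the apparatus before surgery, let them recover for three days, and record on days 5 and 7. Take stacks both times and again on day 10, flagging any recording that closely precedes axonal beading.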